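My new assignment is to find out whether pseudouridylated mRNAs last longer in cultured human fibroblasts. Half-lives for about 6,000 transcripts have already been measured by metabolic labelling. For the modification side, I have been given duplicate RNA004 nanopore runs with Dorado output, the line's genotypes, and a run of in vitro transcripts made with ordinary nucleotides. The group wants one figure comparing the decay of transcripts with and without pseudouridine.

The figure can only be as good as my two groups, so the site calls come first. If I insisted on the familiar U-to-C miscall, I would put many modified transcripts in the wrong group, because RNA004 often reads real pseudouridine as U. That could blur a true difference or leave me studying a few unusual sequence contexts. Adding C reads to the modified tally could bring in variants and mapping errors. I will do neither.

First I will mask genomic variants and keep uridines with at least 20 valid reads, which are reference matches classed as either modified or canonical. For each, I will pull the centred reference 9-mer, the span of the pore model. The in vitro run, analysed with identical model and thresholds, tells me how often that 9-mer is falsely called.

My score is then (modified ÷ valid) minus that false-call rate. I will rank by it and accept 20% or above. To see how many sites luck would supply, I will multiply the binomial chance of passing at the control rate by the number of uridines screened, knowing this misses systematic error.

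Some sites get an uncertain label: those barely covered, those in low-complexity stretches, and those within five bases of another possible modification. Heavy mismatch with little Dorado signal needs its own test. Agreement between my duplicates shows only repeatability, so high confidence must await outside evidence such as fibroblast chemical mapping.

Now I can compare half-lives. Transcripts with a passing site go against adequately covered transcripts without one, matched for abundance and length. Poorly covered transcripts are unknowns and stay out. I will repeat the comparison without uncertain sites, then with independently supported ones alone.

Experience across labs is uneven, and accuracy at partial occupancy is not established. Before claiming an association, I should sequence known mixtures of modified and unmodified oligonucleotides for several key sites, and redo the background after any model update.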